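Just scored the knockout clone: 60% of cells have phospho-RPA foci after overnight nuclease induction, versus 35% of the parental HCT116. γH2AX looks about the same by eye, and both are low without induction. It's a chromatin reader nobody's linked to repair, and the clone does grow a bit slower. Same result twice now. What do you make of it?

It's a promising hint that the protein restrains resection, but I'd first exclude a cell cycle shift or a clonal quirk.

- More S/G2 cells could explain the whole difference. Repeat with a 30-minute EdU pulse and DAPI, comparing foci within each phase.
- The clone may simply express more nuclease. Check its level and measure cutting by qPCR across a target site, since γH2AX by eye is insensitive.
- Repeating one clone doesn't establish that the gene is responsible. Try siRNA in the parental line now, then independent clones and a rescue.

If it holds, compare 4, 8 and 24 hours with RAD51 staining and native BrdU. An early excess of single-stranded DNA favours increased resection, whereas late accumulation with few RAD51 foci suggests a downstream block.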